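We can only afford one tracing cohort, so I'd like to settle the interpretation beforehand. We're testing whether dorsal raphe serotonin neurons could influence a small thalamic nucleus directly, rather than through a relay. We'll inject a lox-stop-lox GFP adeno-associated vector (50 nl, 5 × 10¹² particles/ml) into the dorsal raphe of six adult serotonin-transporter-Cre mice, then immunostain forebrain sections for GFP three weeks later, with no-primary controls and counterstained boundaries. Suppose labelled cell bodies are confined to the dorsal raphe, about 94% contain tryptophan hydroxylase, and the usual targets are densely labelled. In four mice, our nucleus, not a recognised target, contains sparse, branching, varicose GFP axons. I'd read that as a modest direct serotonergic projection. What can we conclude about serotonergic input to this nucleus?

Your reading needs the GFP in those particular axons to mean serotonin, so it matters what else could put it there. Some thalamic neurons express the serotonin transporter during development, but adult injection avoids recording that history. Vector spread or retrograde uptake could label neurons elsewhere, but your cell bodies are confined to the raphe. The no-primary controls address secondary antibody background, and branching with varicosities argues against fibres merely passing through.

That leaves the vector's selectivity within the raphe. You are delivering 2.5 × 10⁸ particles to a region that also contains GABAergic, glutamatergic and dopaminergic projection neurons. A stop cassette can allow some expression without Cre, through read-through or recombination during vector production, and immunostaining can make that weak expression conspicuous. Omitting the primary antibody cannot reveal this, because the GFP is real.

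Does 94% colocalisation dispose of that risk? It supports your reading of the densely labelled targets, but if you labelled a thousand neurons, about sixty would lack detectable tryptophan hydroxylase. Some could be staining failures, yet just a few non-serotonergic neurons could supply a sparse arbor. Seeing it in four mice doesn't separate the possibilities, since the same minority could be labelled each time.

The axons themselves therefore need identifying, which you can do within this cohort. Co-stain the thalamic sections for GFP and the serotonin transporter, and look for overlap along individual axons in confocal stacks, using a usual target to confirm sensitivity. Double-labelled varicose axons would support a modest direct serotonergic projection, though not demonstrate functional influence. Negative axons would remain unresolved, since some serotonergic fibres carry little transporter.

From GFP alone, conclude that dorsal raphe neurons of undetermined transmitter type sparsely innervate the nucleus, and call that input serotonergic only if the axons double-label.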